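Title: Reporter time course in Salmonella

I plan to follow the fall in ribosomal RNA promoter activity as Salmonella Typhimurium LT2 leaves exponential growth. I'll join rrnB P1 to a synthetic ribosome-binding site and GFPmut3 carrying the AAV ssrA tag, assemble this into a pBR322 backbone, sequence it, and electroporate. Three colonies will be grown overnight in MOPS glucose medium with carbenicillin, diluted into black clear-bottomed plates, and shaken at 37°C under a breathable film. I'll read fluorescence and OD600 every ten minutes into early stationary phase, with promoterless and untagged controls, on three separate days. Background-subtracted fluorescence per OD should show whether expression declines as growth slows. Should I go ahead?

A falling signal only means something if the reporter can disappear, so I start with the tag. Stable GFP would linger once growth stopped diluting it, but Salmonella has the ClpXP and ClpAP proteases that recognise ssrA tags. The AAV variant should turn over in roughly an hour or a few, so fluorescence will lag the promoter. Proteolysis may also shift with growth phase. That would complicate a precise shutoff rate, but you are asking about direction, and the untagged control helps separate reduced synthesis from faster degradation.

Next I consider the film, which limits gas exchange as well as evaporation. GFP needs oxygen to mature, so a dense culture could dim while still transcribing. However, the film is breathable, the plate is shaken, GFPmut3 matures quickly, and the run ends in early stationary phase. Any haze from the film should largely come out with the blank, while the promoterless strain accounts for flavin autofluorescence.

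The backbone is not entirely passive either. The copy number of pBR322 tends to rise as growth slows, but that would soften a decline rather than create one. Beta-lactamase will gradually consume the carbenicillin, although substantial plasmid loss over so few generations seems unlikely, and it should show up as dilution of the untagged signal during exponential growth.

I also wonder about the strain and the transcript. LT2 makes little RpoS, but rrnB P1 is controlled mainly by ppGpp, DksA, initiating nucleotide levels and Fis, so its shutdown should persist. Ribosomal RNA is normally untranslated, which your synthetic ribosome-binding site takes care of. MOPS buffering should also limit the acidification that could dim GFP.

I would go ahead as planned. I am fairly confident that fluorescence per OD will show whether expression declines as growth slows, with little risk that these materials would produce a misleading fall.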